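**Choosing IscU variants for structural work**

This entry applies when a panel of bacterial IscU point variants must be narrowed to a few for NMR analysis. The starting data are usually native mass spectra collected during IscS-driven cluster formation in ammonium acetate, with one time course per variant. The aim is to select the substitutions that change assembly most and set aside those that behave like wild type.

A hasty shortlist could discard defective variants as normal. Acetate inhibits IscS, and slow sulfur supply can make different IscU proteins assemble clusters at similar rates.

1. Exchange the proteins anaerobically into 200 mM ammonium formate, pH 8.0, because it supports both assembly and spraying.
2. Deplete zinc equally across the panel, since it blocks iron binding and can mimic a defect.
3. Use 10 µM IscU, 20 µM ferrous ammonium sulfate, 50 µM L-cysteine, 2 mM DTT and, last, 0.2 µM IscS. Extra enzyme produces obscuring sulfur adducts.
4. Follow each variant at 456 nm in formate and in 50 mM Tris, 150 mM NaCl, pH 8.0. Formate remains partly inhibitory, and the ratio of initial slopes estimates by how much.
5. Check that the rankings agree, so that the buffer does not decide your shortlist.
6. Infuse fresh formate reactions for 25–30 minutes, tracking the cluster-bound fraction. Select variants whose differences from wild type appear both optically and by MS, since agreement argues against a spraying artifact.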